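A number can move because of a trait I never intended it to count. That connects today's two readings.

Legume protein suspensions thickened with acid can hold air, which expands during heat-setting. The resulting gels test soft, probably because of the cavities, so compression hardness can make a sound protein network appear feeble.

In picture recognition, rejecting a near-copy supposedly shows that someone detected the alteration. But never retrieving the original produces the same response, which can reverse the ranking of emotional and neutral scenes. Offering "similar" as an answer helps separate them.

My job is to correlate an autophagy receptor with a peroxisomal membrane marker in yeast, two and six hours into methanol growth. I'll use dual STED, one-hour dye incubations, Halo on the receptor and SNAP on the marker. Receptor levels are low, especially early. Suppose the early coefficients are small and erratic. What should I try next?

My samples differ in detectability, and a score sensitive to that will penalise the fainter group whatever its real organisation. Missed molecules are my cavities or forgotten pictures. They would probably drag early correlations down, tempting me to invent a late onset of association.

Like the memory researchers, I should change what I record. STED can locate a scarce receptor while leaving its profile too thin to correlate. I'll put Halo on the marker, because it labels better than SNAP, and keep STED for tracing the membrane. The receptor gets GFP and confocal imaging. I'll pilot the two-hour sample, looking for reproducible profiles on organelles comfortably above 250 nm, and record intensity with each coefficient.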